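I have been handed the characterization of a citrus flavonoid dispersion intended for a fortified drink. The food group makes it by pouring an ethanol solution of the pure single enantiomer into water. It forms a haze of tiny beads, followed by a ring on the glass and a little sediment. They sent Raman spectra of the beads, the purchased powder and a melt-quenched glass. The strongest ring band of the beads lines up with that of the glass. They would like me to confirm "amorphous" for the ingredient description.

I should test the wet haze, ring and sediment for crystalline order at several ages before approving that word. The band only argues against the purchased crystal form. A different packing could put it exactly where the glass does, and a droplet that crystallizes can remain a bead. The evidence for this is narrow and comes from drug work, so I need to check whether it applies here.

I'll collect the three fractions separately, soon after mixing, at intervals through the first hour and again over the intended storage period. Each gets measured immediately, with a pH reading in case solubility is shifting. Pooling would hide where any crystals start.

Next I'll compare complete spectra, including 2850–3100 cm⁻¹. Amorphous beads should reproduce the glass's broad bands everywhere, so extra shoulders or displaced peaks would concern me. Averaging about five purchased crystals in different orientations will keep me from mistaking intensity differences for a new form.

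The deciding measurement is second harmonic generation. An enantiopure crystal has no inversion center and can double the laser frequency, while bulk amorphous material cannot. I'll verify that any emission is a narrow line at half the laser wavelength, since flavonoids can fluoresce. Overlaying it on a Raman map, ideally a fast stimulated Raman one, will show whether it comes from the beads, crystals between them or carried-over powder. I'll rotate the polarization too, because a badly oriented crystal can look dark. If I can't book the instrument, I'll use polarized microscopy or diffraction.

Anything suspicious goes for powder X-ray diffraction, with a note that drying could alter its form. I also want independent batches, since they may not crystallize alike.

I'll approve "amorphous" only for the fractions and ages that both match the glass throughout and show no detectable order.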